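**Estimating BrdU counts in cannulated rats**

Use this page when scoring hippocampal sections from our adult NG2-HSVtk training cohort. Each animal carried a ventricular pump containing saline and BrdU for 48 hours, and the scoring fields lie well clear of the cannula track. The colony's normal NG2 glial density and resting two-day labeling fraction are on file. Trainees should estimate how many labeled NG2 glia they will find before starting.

1. Read the pump record. Sustained high-dose ganciclovir makes resting rates misleading, because dying NG2 glia prompt replacement divisions that probably expose the rest, eliminating nearly all within two days. These pumps held no ganciclovir, so that process never starts.
2. Multiply normal density by the resting two-day labeling fraction and the area scored. Ordinary turnover applies, so expect an intact population with a small minority labeled.
3. Check the estimate by counting BrdU in cells positive for NG2 and Olig2, since findings with such rats differ from lab to lab.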